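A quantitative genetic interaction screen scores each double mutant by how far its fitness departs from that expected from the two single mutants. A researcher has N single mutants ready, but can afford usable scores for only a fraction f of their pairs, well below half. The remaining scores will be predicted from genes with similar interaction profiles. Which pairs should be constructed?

Cross a randomly chosen panel of genes against every gene, including one another.

To see why, note that comparing two profiles requires partners measured against both genes. If measurements are scattered, each partner qualifies with probability f × f, leaving about Nf². Halving coverage quarters this overlap, and equalizing measurements per gene cannot raise its average.

A panel of m genes instead gives everyone the same m partners. Only pairs outside it are missing, so (1 − m/N)² ≈ 1 − f, and m ≈ N(1 − √(1 − f)). At quarter coverage, overlap roughly doubles, which probably makes neighbor selection less noisy.

Reserve some random non-panel pairs for validation, then take the largest m for which m(N − m) + m(m − 1)/2 fits the remaining budget. Find neighbors by Euclidean distance adjusted for overlap, and predict by regression on their scores. Correlate predictions with the reserved scores, which must enter neither distances nor features.

This argument does not prove better accuracy, and results differ between labs. Panels tend to suit f ≤ 0.5 and scattering f ≥ 0.6. Check by repeatedly masking a comparable dense map both ways.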